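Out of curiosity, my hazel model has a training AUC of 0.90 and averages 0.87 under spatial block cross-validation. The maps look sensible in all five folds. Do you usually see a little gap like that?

Yes, that's normal, and a drop of 0.03 is reassuringly small. A model nearly always scores a little better on the data it was fitted to, and spatial blocking makes the test harder by separating test points from their nearby training neighbours. With 0.87 on held-out blocks and sensible maps in all five folds, I'd carry on with the model as it is.

When you write it up, give 0.87 as the performance figure, along with the range across folds and the block size.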